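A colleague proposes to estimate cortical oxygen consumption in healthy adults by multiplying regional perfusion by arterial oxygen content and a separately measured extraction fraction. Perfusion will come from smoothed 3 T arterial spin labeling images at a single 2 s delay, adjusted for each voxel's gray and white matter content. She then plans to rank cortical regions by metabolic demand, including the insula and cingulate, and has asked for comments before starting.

The multiplication is sound, but any change in perfusion passes proportionally into oxygen consumption. Her adjustment leaves out cerebrospinal fluid (CSF), so signal in sulci is assigned to cortex. Including CSF alters cortical estimates by about 10% and lowers them along sulci, which could reorder closely ranked regions.

She needs no additional scan. She should carry the CSF fraction into perfusion space with the other two, then fit ΔM = pGM·mGM + pWM·mWM + pCSF·mCSF by least squares on 5 × 5 in-plane patches. Here ΔM is the difference signal, p a fraction and m a compartment's signal. Perfusion comes from mGM. The mCSF coefficient peaks too early to serve as a measure of blood–CSF exchange.

The evidence for better accuracy comes from simplified simulations without arterial signal, and the gain is smaller with one delay. She should therefore compute the ranking both ways. If it holds, she should report the three-compartment ranking. If it changes, she should retain the term, review segmentation, match the tissue maps' blur to the images, and show both rankings.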